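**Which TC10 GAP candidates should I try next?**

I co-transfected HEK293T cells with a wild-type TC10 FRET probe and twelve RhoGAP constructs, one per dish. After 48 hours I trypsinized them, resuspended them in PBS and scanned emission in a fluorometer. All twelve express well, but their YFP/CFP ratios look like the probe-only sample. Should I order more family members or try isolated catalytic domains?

**Best answer:** Repeat the same twelve without taking the cells off the plate. Overexpressed TC10 probe is almost fully active in attached HEK293T cells, but trypsinization drops it to baseline. Your GAPs probably had nothing left to turn off, so you haven't excluded any. Don't count on ice to prevent this.

Seed coated, clear-bottom wells, adding probe-only, active mutant, inactive mutant, p50RhoGAP, Rap1GAP1 and probe-free conditions. At 48 hours, rinse gently, fix in place with 3.7% formaldehyde for 15 minutes and wash with PBS. Keep some live wells to verify that fixation preserves the signal range.

Read from below at several positions, exciting near 433 nm. After blank subtraction, divide emission at 527 nm by emission at 475 nm. Probe alone should sit near the active mutant, p50RhoGAP should lower it, and Rap1GAP1 should not. Only then judge your candidates, using at least three transfections. Catalytic domains are worth adding at that stage.

Hang on to your trypsin protocol for GEF screens, where a low starting ratio is what you want.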